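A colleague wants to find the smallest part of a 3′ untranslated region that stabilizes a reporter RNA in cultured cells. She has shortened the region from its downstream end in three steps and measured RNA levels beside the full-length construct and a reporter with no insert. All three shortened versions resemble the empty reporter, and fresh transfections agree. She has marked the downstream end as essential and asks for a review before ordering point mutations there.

The mutations should wait until she has made deeper cuts. Each truncation removes sequence, but it also leaves a remnant and creates a junction. The remnant of a dispensable structure may mispair with the core and disable it. All three constructs could share that defect, and fresh transfections would simply reproduce it. Removing the rest of the structure could restore activity.

She should proceed as follows.

1. Predict or probe the secondary structure, and design cuts that remove whole domains. Simply cutting in unpaired sequence is not enough.

2. Spread endpoints across the region, well past the failures. Put several 5–10 nt apart just beyond each domain's inner edge. If the structure is uncertain, start with cuts every 20–25 nt.

3. Calculate retained activity as (construct − no insert)/(full length − no insert), and choose a cutoff from the scatter of the controls.

4. Set the provisional boundary at the shortest reproducibly active construct, even if longer ones fail. Active neighbors strengthen the call. Stop only when deeper cuts, including removal of the next whole domain, stay inactive.

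5. Map the other end and combine the trims, since the ends may be redundant. Check the mechanism too. Inhibiting the relevant decay pathway should raise unprotected RNA while leaving protected RNA unchanged.

6. Now mutate within the core. Compare internal deletions with equal-length scrambled replacements and with length restored at either end. Rescue suggests a length or spacing requirement.

7. Test the core and the full region at another position, and keep flanking sequence when moving the element.

Evidence for recovery after deeper cuts is thin, and its frequency is unknown. Misfolding is a plausible cause, but so are junction and spacing effects. Her extended series will show whether recovery occurs here. If activity never returns, her original boundary stands.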